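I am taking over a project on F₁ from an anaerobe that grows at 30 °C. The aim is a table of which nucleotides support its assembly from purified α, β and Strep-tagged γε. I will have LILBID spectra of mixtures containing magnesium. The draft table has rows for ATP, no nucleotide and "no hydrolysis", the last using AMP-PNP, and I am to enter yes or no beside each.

That last row claims too much. AMP-PNP leaves Acetobacterium woodii F₁ at α₂β₂γε in such spectra, for no known reason, while ADP and ATPγS allow the full ring just as ATP does. I could end up entering "no" for something peculiar to one compound. Reports from different labs conflict, so I have to find out how our enzyme behaves.

I'll give each nucleotide its own row and run them together, with wild type plus ATP as my reference. My starting recipe is 3:3:1 α, β and γε, 2 mM nucleotide and 2 mM MgCl₂, for one hour at 4 °C. The additives stay in the measurement buffers, and desorption stays gentle and constant.

Yes or no is also too crude, since dimers can appear without rings. I'll work out the one-, two- and three-pair masses, remembering the tag, charge states and ε loss.

A ringless reference means fixing my setup. Any other missing ring needs confirmation in solution before I write "blocked". I'll redraw the table with five rows and record the largest complex in each.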